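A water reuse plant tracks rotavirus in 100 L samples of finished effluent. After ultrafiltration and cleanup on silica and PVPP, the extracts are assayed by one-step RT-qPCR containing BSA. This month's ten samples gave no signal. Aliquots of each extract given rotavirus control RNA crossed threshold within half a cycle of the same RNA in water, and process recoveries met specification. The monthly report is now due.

Report these samples as not detected, state the detection limit, and keep the existing mix. Humic carryover can suppress viral RNA assays despite BSA, and T4 gene 32 protein at 25 ng/µL may help when it does. Such suppression shows up as delayed or failed spikes. Here, the target's own RNA amplified on time in every extract, well inside the customary two-cycle limit, so there is nothing to correct. Continue spiking future samples. If delays appear, test the protein locally, because support for it is limited and mixed.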